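A treatment meant to open or trim a sample can also remove vulnerable components while tougher ones remain. Continuous detergent, used to let antibodies into cultured Toxoplasma cysts, strips a protein from the edge of older cysts. Because young cysts mostly keep it, the protein seems to relocate with age.

Similarly, protease meant to digest only a bacterium's surface can enter leaky cells and destroy soluble proteins inside. An anchored control survives, possibly because it is sheltered, so the damage goes unnoticed and surface display is overestimated.

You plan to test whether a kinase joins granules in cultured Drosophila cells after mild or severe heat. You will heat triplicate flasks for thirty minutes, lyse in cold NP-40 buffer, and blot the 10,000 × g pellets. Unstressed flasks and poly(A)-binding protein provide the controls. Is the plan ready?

Match the parts first.

| Parallel | Your experiment |
|---|---|
| Detergent or protease | Lysis and fractionation |
| Easily stripped older cysts | Possibly, mild-heat granules |
| Anchored control | Poly(A)-binding protein |

Unlike the display estimate, yours would err downward, and recruitment might falsely appear exclusive to severe heat.

The plan needs another arm. In yeast, proteins from mild-stress foci can be lost in native fractionation although Pab1 pellets, probably because their attachment is weaker. Crosslinking can recover them, but the evidence is narrow and fly cells need testing. After stress, treat half of each sample with 1% formaldehyde for an hour on ice, quench with 0.1 M glycine, and lyse. Check that a cytosolic enzyme remains soluble. Visible foci, with enrichment over the unstressed control only in fixed samples, would point to recruitment that native lysis misses.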